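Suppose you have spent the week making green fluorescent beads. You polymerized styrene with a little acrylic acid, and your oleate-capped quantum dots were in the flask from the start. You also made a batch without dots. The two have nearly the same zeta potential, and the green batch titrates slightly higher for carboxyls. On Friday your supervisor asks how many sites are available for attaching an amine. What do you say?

You say that you need one more measurement. I know you picture those greasy dots tucked away inside the polystyrene, but they tend to gather at the surface. We think they sit on the carboxyls, while their oleate contributes groups that only something as small as a proton can reach. So the titration looks healthy even as usable sites disappear. And the zeta potential? A less negative value would warn you, but beads made your way can lose capacity with no shift at all.

For now, pencil in two-thirds of what the plain beads can couple, or one-third had you loaded by swelling. Those guesses come from just one kind of non-crosslinked bead, which is why you have to test the green beads themselves.

Remember three verbs: bind, release, read. To bind, give about 5 mg of beads an hour with excess EDC and sulfo-NHS in MES, pH 5. Move them into phosphate, pH 8, and leave them overnight with a pyridyl disulfide amine such as N-APPA. Try a higher dose too, so you know you have saturated them.

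To release, first wash off whatever has not coupled, then add about 4 mM TCEP for 45 minutes. Each reporter gives up one 2-thiopyridone.

To read, spin the beads down, wash them twice, and measure the combined supernatants at 343 nm. Why leave the beads behind? They scatter and absorb your light.

Now multiply a million by the blank-corrected absorbance and the volume in milliliters. Divide by the extinction coefficient, 8,000 per molar per centimeter, by the path in centimeters and by the milligrams of beads. You have nanomoles per milligram.

Do both batches together, in replicate, with tubes lacking EDC as controls. Then give your supervisor that number, and explain that it is a ceiling for anything as bulky as DNA or protein.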